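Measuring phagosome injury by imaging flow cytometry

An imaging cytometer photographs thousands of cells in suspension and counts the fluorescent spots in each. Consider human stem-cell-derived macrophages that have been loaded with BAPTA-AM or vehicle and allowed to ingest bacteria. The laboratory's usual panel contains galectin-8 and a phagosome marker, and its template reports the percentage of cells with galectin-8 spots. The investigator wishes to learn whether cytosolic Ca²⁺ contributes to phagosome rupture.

A recruited protein reports damage only if the treatment leaves it able to arrive. Galectin-8 binds glycans without Ca²⁺, yet its recruitment can depend on brief, local Ca²⁺ leaks. BAPTA-AM can therefore empty the positive gate without preserving a single membrane.

The panel needs galectin-3, which still accumulates under chelation. Prepare vehicle, BAPTA-AM and equimolar EGTA-AM samples, each with and without bacteria, at a time when the vehicle galectin-3 response is clear but unsaturated. The slower EGTA-AM tends to spare galectin-8.

Analyse all focused single cells, with no galectin-8 gate, and build an independent spot mask for each channel. For every treatment, subtract the mean number of galectin-3-positive compartments per unexposed cell from the mean per exposed cell. Compare these increases within independent experiments. Separately, report the fraction of galectin-3 compartments carrying galectin-8 as a measure of recruitment.

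Because galectin-3 favours large lesions, small lesions and any apparent protection call for a dextran release assay. Evidence for the Ca²⁺ dependence is limited to immunostained macrophage phagosomes, so check other systems by co-staining.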